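Long-kept stocks contain genetic changes that nobody chose, and their effects are easily credited to the experiment.

In flies, a mutation in mothers may be tested by comparing egg hatching with that of the inbred parent stock. If the parent hatches poorly for reasons of its own, the rates look similar and real harm is missed. Staging the embryos separates the two failures.

In wheat, DNA markers are located by their absence from lines lacking a chromosome segment. Line 1AL6 retains some supposedly deleted markers, possibly on another chromosome, so they are mapped wrongly. Both stocks are trusted to be just what their names say.

**Exercise**

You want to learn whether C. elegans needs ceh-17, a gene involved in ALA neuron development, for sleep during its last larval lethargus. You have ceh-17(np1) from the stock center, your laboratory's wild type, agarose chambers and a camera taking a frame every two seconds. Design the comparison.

**Solution**

The mutant is a separately maintained stock, so any comparison tests everything it carries. Like the wheat line, it holds something unexpected: the X-linked nonsense allele fln-2(ot611). This or another background variant masks its sleep deficit. Total quiescence, like hatch rate, will look similar between strains, and ceh-17 will seem dispensable. Unlike the fly case, the concealment comes from the mutant strain, so a second control won't cure it.

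Genotype fln-2 by allele-specific PCR or sequencing in all strains, including males for crossing. Backcross to verified wild type, keeping np1 and losing ot611. Record wild type, original stock and outcrossed mutant together. Expect less quiescence after outcrossing, with lethargus length unchanged.

Finally, look beneath the totals, as embryo staging does. Plot each sleep bout against the preceding motion bout, and compare slopes between genotypes, allowing for repeated bouts within animals. Wild type sleeps longer after longer activity, whereas this relationship is impaired in both mutant backgrounds.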